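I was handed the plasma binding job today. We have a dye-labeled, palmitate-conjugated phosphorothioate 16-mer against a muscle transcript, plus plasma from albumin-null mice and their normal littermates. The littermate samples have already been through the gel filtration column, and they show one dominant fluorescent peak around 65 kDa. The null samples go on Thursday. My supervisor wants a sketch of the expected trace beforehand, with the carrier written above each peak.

My first impulse is to draw the peak over HDL, since palmitate needs somewhere greasy to go. But that ignores the backbone, which binds histidine-rich glycoprotein (HRG) at low-nanomolar concentrations without any lipid. HRG would elute near albumin, so I cannot even label the littermate peak from its position.

I need w = C/Kd for every carrier, with C as molar binding sites and each share equal to w/(1 + Σw). Rough placeholders are 1,800 for albumin, 250 for HRG, 30 for HDL and 25 for LDL. Striking out albumin leaves HRG with 250/306, or about four fifths. Doubling the remaining proteins for compensation barely changes that.

So I will draw the main peak at 60–80 kDa again and write "possibly HRG" above it. The evidence is slim, and my placeholders lean on human proteins. I should measure mouse concentrations and Kd values, with and without palmitate, and include transferrin. On Thursday I will add free probe and unconjugated controls and titrate both plasmas. The question of identity stays open until I have done depletion and add-back.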